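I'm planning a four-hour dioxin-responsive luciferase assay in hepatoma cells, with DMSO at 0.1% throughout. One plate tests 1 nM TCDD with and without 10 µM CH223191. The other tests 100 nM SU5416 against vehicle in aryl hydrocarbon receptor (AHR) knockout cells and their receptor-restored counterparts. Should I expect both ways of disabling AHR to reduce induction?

Best answer. Solvent effects won't explain any difference, because your DMSO is matched.

Using two agonists does raise the question of whether one blocker covers both, since an antagonist can stop one ligand and miss another at the same receptor. For unknown reasons, 100 nM SU5416 can give nearly its full signal in 10 µM CH223191, despite needing AHR. Reports are mixed, so anyone combining those two should check by titration.

That escape requires an antagonist to escape from, and your SU5416 wells contain none. You are removing the receptor itself, and CH223191 meets only TCDD, which it inhibits.

So yes, run both plates as planned and compare each treatment with its own control. Expect the antagonist to reduce TCDD induction, and expect SU5416 to induce in the restored cells but not in the knockouts.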